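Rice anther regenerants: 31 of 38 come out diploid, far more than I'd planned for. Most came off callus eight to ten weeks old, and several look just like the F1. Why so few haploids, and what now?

Most are probably spontaneous doubled haploids. Rice often doubles in culture, commonly in around half of regenerants, and prolonged callus growth encourages it. Some could be F1 clones from anther wall or filament, but appearance won't settle that.

Run both parents, the F1 and all 31 with six to eight unlinked polymorphic markers. Doubled haploids will be homozygous throughout, while somatic clones will be heterozygous like the F1. Without markers, self them and sow about 20 progeny each, keeping the uniform rows.

Confirmed lines need no colchicine, so bag them and collect seed. Count plants from one callus as one line unless markers differ. If you need haploids themselves, maintain the remaining seven by splitting tillers once confirmed, and next time regenerate callus at about 2 mm, within two weeks of its appearance.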